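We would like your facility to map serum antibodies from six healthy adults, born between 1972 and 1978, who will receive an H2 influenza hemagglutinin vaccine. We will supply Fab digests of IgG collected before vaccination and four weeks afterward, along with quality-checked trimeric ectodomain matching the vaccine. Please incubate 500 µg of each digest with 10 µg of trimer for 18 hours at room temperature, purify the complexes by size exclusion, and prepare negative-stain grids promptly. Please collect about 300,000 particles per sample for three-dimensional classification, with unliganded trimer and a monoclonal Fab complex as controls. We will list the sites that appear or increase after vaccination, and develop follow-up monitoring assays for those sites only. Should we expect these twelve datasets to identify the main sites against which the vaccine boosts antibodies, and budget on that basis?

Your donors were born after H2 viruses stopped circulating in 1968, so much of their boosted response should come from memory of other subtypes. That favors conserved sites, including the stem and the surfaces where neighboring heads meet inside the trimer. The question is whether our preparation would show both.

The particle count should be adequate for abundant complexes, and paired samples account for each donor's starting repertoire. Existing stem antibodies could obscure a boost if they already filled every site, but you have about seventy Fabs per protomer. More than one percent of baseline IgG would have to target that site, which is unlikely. That estimate assumes that a Fab stays bound once it finds its site. These memory antibodies matured against other subtypes, and their fit to H2 may be poor. Avidity lets a B cell respond despite that poor fit, but digestion removes the advantage, and purification takes away the free Fab that could refill an empty site. A complex lasting a minute or two would be gone before staining. Even a large boost could thus be invisible on H2. How commonly this happens is unknown, and there is little direct evidence, but your list would carry any omission into all later monitoring.

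I would therefore not rely on the twelve datasets. Add antigens that these antibodies are likely to bind tightly, namely an H1 from the donors' childhood, around 1977–1986, and one from about 1999. Budget for 24 further datasets, mapping each antigen separately before and after vaccination, and count a site if it increases on any antigen.

Check sites found only on H1 by serum competition at both time points. Include the inner head surface in that check, since binding there can disrupt the trimers we image, and settle the follow-up assays afterward.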